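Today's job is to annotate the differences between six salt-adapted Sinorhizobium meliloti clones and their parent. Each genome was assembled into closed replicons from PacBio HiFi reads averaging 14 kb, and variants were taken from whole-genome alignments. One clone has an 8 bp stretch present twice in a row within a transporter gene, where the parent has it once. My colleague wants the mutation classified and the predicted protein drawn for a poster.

The reads average 14 kb, and the call comes from closed assemblies, so the sequence across this site has been read directly.

That matters because this species carries plenty of insertion sequences. Had I been given a short-read breseq table, an 8 bp duplication could have been the only reported trace of an entire element, whose internal reads had mapped to copies elsewhere. Here, single reads reach well into unique DNA on both sides. An element of a kilobase or two would appear in the assembly between the repeats. The copies are adjacent, so I will accept the tandem duplication as called.

I will enter it as one small insertion and make the mutant gene 8 bp longer than the parental one. Since eight is not divisible by three, the reading frame shifts. I will translate the assembled allele to its first stop codon, then draw both proteins to scale, shading the altered residues. The poster label will read "8 bp tandem duplication, predicted frameshift".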